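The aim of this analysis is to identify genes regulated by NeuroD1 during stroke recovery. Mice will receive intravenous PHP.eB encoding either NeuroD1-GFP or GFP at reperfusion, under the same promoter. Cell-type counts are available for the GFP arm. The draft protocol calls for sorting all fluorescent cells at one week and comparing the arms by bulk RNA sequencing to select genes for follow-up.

Before sequencing, we will count labeled cell types in stroke mice given NeuroD1-GFP under the final dosing protocol. The control counts cannot substitute, because cargo can change which cells express the vector. A control pool could be roughly half endothelial and a treated pool mostly neuronal, making composition look like gene regulation. That expectation is thinly supported, so cytometry will verify each arm's composition. We will then compare expression within matched cell types, sorting endothelium on CD31 irrespective of fluorescence and testing it for cargo RNA. Each arm's own yield will set its pool size.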